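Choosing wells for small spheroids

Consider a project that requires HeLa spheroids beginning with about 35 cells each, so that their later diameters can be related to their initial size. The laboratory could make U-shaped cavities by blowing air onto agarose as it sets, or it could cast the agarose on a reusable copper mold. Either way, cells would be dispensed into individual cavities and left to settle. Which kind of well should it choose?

Start with the air-formed wells. HeLa cells all reach the bottom of these within about five minutes. In copper-molded agarose, by contrast, something like one cell in ten to one in two can lodge on the sides, and most have not descended three days later. A nominal 35-cell spheroid might then begin with fewer than 20, however accurate the dispenser. Polishing or coating the copper does not assure a cure.

Avoiding damage from demolding is a likely reason for the advantage, but it is not established, because the gel also cools differently and well shape and seeding may differ too. Reproduce the complete procedure before altering any part:

1. Add 100 µL of 1.5% (w/v) agarose, held at 40 °C, to each well of a 96-well plate.
2. Center a flat-tipped needle of 260 µm inner diameter 3 mm above the liquid.
3. Pass filtered air at 25 °C through it at 10.2 L/min for 30 seconds.
4. Keep the cell suspension continuously stirred, and dispense 300 nL directly into each cavity. An average of 35 cells requires about 117,000 cells per mL.

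Next, verify collection. Establish delivery by counting trial dispenses, and seed about five surplus wells. Examine them after roughly two hours and on the following day, moving the focal plane all the way from the lip to the base. Count any cells that have not joined the aggregate, remembering that a view of the spheroid alone will miss them. The starting number is the delivered number less this count. State both, together with the time of examination.

A laboratory that would prefer to keep its mold can examine molded wells alongside the others. Any well that leaves essentially no cells outside the aggregate is acceptable, and its delivered count can be used directly. Without that evidence for the mold, set up the air-formed wells and check them before the main experiment.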